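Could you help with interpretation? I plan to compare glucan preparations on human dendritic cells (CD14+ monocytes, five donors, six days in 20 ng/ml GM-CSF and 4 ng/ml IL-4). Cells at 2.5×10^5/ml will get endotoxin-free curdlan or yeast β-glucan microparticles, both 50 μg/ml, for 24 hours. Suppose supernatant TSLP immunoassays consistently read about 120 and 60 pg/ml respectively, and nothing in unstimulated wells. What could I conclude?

Your two preparations are matched by mass, but they differ in particle size, exposed surface and ease of uptake. Curdlan forms large aggregates that can prolong signalling at the cell surface, whereas microparticles are readily engulfed. These differences don't cancel and could account for a twofold gap. They are properties of the preparations you are comparing, though, so they only matter if you attribute the gap to glucan chemistry.

Six days in GM-CSF and IL-4 might also confer a capacity for TSLP secretion that dendritic cells in the body lack. However, every well shares that history, and the unstimulated cells release nothing detectable, so culture alone explains neither the induction nor the difference. You would need freshly isolated cells only to extend the claim beyond this model.

You could conclude that both preparations induce TSLP secretion from human monocyte-derived dendritic cells, and that curdlan yields about twice as much at 50 μg/ml over 24 hours. Both readings are within the range of typical TSLP assays and share the same medium, so a proportional calibration error would largely cancel. Report the unstimulated wells as below detection. Relative potency would need dose curves, and dectin-1 dependence would need a blocking experiment.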